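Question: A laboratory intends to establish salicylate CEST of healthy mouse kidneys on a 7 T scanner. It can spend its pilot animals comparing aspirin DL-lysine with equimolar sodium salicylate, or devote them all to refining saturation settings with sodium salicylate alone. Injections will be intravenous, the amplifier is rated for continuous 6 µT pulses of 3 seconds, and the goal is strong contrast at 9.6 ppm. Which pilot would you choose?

Model answer: Whether a different scanner can sustain the saturation is the natural worry, but the amplifier's rating answers it.

More important is that the second option fixes the injected substance simply because it is the one being measured. No instrument setting can recover material that never arrives. When a precursor becomes the measured substance rapidly, its different passage through the body may count for more than the time spent on conversion.

In this case the precursor is aspirin, which is invisible at 9.6 ppm until esterases hydrolyze it, a matter of minutes. Tuning with sodium salicylate alone risks polishing a needlessly weak signal and then blaming the lower field.

I would compare the agents. At 11.7 T, aspirin DL-lysine enhances mouse kidneys faster than sodium salicylate and about three times as strongly, although the estimate is rough and the delivery explanation unproven. Changing magnets does not change distribution or metabolism, so I would suspect the same order at 7 T. Absolute contrast may be lower, and the ratio needs measuring there.

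Give each group 100 µL of a 300 mM solution, preparing the aspirin salt freshly in sterile water and confirming that roughly 240 mg/kg of aspirin is tolerated. Acquire a B0 map and baselines beforehand, then image at ±9.6 ppm for 60–70 minutes. Choose the agent on baseline-subtracted contrast at 30–40 minutes, when both should peak, and refine saturation afterward with the winner.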